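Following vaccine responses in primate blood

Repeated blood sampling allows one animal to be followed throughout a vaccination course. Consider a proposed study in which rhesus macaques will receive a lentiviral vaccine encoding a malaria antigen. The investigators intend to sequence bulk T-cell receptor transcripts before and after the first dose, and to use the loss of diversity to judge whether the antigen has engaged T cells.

A baseline sample cannot distinguish the antigen from everything delivered with it. In female C57BL/6 mice injected intramuscularly with a non-integrating, VSV-G-pseudotyped lentivector, blood diversity falls to about a tenth of baseline even when the vector is empty. In another species, the working assumption should be that the vector can lower diversity, and this should be checked.

A few animals are assigned to each of vaccine, empty vector and buffer, with the vectors matched for production, dose, route and schedule. Blood is collected at baseline and near day twelve, RNA input is equalised, and reads are downsampled to uniform depth. Diversity is D = exp(−Σ p ln p) for clonotype frequencies p, and each animal contributes log10(D_after/D_before).

Loss restricted to the vaccine group supports an antigen effect, whereas loss after buffer points to handling or library preparation. Loss in both vector groups calls for finer measures, namely the combined share of clonotypes above 1% and the usage of individual β-chain V and J segments. The malaria antigen should be credited only with changes that the empty vector does not reproduce.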